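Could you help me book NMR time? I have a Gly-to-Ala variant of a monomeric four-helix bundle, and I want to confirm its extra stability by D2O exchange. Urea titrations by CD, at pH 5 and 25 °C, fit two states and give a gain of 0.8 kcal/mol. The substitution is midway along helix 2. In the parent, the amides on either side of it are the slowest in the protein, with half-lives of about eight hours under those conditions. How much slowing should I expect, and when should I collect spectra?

Plan for about fourfold slowing. I would distrust the CD prediction if you had stabilized a helix that frays independently, because that can move the titration while hardly changing how often the core opens. Your substitution lies among the parent's slowest amides, so it acts on the structure that opens last. The usual calculation applies.

1. Convert the energy to a rate ratio. With RT = 0.593 kcal/mol, exp(0.8/0.593) is about 3.9. An eight-hour half-life should become roughly 31 hours.

2. Prepare both proteins at the same concentration, using the buffer and temperature of your titrations. Measure the acidity of each exchange sample, since a difference of 0.1 pH unit changes intrinsic rates by about a quarter in this range. Confirm the variant's assignments near the new alanine.

3. Record a two-dimensional spectrum promptly after adding D2O. Follow the parent closely from 2 to 24 hours and the variant from about 8 hours to four days. Each window then spans a quarter of a half-life to three half-lives. You can release the magnet between later points if you hold the tube at 25 °C.

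4. Normalize intensities to a nonexchanging signal recorded at each visit, and fit each resolved peak to an exponential decay. Calculate its protection factor as PF = k_intrinsic/k_observed. Use each protein's own sequence for the intrinsic rates, because the substitution changes them at that residue and the next.

5. Confirm EX2 behavior, in which the protein recloses much faster than an exposed amide exchanges. Raising the pH by half a unit should roughly triple the rates, provided stability is unchanged.

6. Calculate ΔΔG = RT ln(PF_variant/PF_parent) for the most protected amides and average the values. List faster sites separately.

You should expect agreement with 0.8 kcal/mol within the combined errors, and you have no reason to discount the CD value beforehand.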